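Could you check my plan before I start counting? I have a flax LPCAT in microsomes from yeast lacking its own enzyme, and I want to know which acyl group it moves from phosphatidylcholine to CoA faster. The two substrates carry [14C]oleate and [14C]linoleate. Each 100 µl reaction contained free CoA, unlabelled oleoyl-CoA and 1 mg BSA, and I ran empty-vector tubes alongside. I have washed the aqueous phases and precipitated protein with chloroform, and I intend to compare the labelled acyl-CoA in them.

A quick acyl-CoA count would badly understate transfer if one substrate carried ricinoleate. Yeast thioesterases rapidly hydrolyse ricinoleoyl-CoA even with BSA present, so its free acid must be counted too. Your substrates, however, carry oleate and linoleate. These ordinary unsaturated C18 groups remain recoverable as CoA esters with the BSA you used, so go ahead as planned.

Count the aqueous phase together with the protein, which holds most of the acyl-CoA. Subtract the empty-vector counts, divide by each substrate's specific radioactivity, and compare the resulting amounts.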